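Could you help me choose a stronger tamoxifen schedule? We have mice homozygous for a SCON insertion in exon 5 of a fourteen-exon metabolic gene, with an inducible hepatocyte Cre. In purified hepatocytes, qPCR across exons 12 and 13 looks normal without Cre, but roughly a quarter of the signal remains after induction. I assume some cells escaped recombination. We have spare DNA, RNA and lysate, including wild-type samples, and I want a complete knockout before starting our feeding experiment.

A distant qPCR assay counts transcripts whether or not they can encode your protein. The SCON donor remains after recombination and can splice directly to exon 6, discarding the rest of exon 5, which I will call B. At an affected locus, some transcripts lack B before Cre and essentially all do afterwards. Your knockout could therefore already be complete. Alleles differ, and how often this happens is unknown, so test your stored material before changing the dose.

First, inspect the design. B's length should not divide by three, and joining the front of exon 5 to exon 6 should produce an early stop. In-frame skipping could preserve function and would call for another insertion site. Reassuring splice scores do not settle this.

Next, amplify wild-type, Cre-negative and induced cDNA from exon 4 to exons 6, 7 and 8, as a single pair may overlook something. Skipping shortens the product by B, while retention lengthens it by 189 bases before Cre or 55 after. Seeing the remnant does not exclude skipping, and primers within B miss skipped RNA. Sequence even the weak bands, treating those also present in wild type as likely native isoforms.

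Then test for scarce retained transcripts with a cassette primer, a synthetic positive template and controls lacking reverse transcriptase. A cassette-to-B product alone could be excised RNA.

The deciding measurement is qPCR from B into exon 6, run beside your existing assay. Report each as 100 × 2^(−ΔΔCt), where ΔΔCt is the sample's target-minus-reference Ct less the same difference in wild type. If B is absent and the frame is shifted, your residual signal fits a null and gives no reason for more tamoxifen. Confirm this by blotting the lysate. If B persists, check for the retained remnant and for unrecombined DNA before redosing.

Finally, put both wild-type and Cre-negative groups in the feeding experiment. A selective drop at the B junction without Cre would suggest that your uninduced allele is already partly impaired.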